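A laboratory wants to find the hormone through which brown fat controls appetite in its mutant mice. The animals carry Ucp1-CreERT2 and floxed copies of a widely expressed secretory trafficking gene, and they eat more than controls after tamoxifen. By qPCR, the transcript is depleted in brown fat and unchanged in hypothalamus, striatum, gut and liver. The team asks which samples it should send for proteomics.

Each of those qPCR values arises from two operations: someone chooses a piece of tissue, and then pools its cells by homogenizing it.

Consider the pooling first. If cells supplying a fraction f of the transcript lose it completely, 1 − f remains. Product doubles each cycle, so the threshold is delayed by −log2(1 − f) cycles. For f = 0.02, that is 0.03 cycles, well within ordinary noise. Genomic PCR for the recombined allele improves sensitivity.

The choice of tissue is the larger problem, since an uncollected structure gives no signal in any assay. Adding plausible organs still leaves out the implausible ones. Ucp1-CreERT2 can recombine in one such place, a small fraction of choroid plexus cells. That tissue secretes cerebrospinal fluid, so a trafficking gene could matter there.

It follows that the team needs to see individual recombined cells before selecting samples.

1. Cross this exact driver to Rosa26-tdTomato, matching the feeding experiment's age, tamoxifen schedule and temperature.
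2. Include Cre-negative mice to measure background and uninduced carriers to measure leak.
3. Scan organs broadly under a fluorescence stereomicroscope, then section them, preserving the ventricles and choroid plexus.
4. Because reporters can recombine more easily than other loci, dissect each labeled site and test for the recombined trafficking allele.
5. If the mice experience cold, measure the transcript in white fat afterward. Deletion there requires Cre expression to overlap with tamoxifen.
6. If loss at an additional site could alter feeding, test it by local deletion or use an independent brown fat driver.

Proteomics on brown fat secretions and plasma makes sense once these checks support brown fat as the origin. Until then, reports should name the choroid plexus as a known, unexamined site. The evidence for it is thin and qualitative, and establishes neither target loss nor any effect on appetite.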